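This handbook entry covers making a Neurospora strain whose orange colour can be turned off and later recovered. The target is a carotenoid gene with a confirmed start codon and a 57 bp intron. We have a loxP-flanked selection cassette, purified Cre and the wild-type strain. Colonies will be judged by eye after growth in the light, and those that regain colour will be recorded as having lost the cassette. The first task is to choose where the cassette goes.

A hasty intron design could make successful excisants look like failures, because leftover loxP can weaken colour despite intact splice signals.

1. Insert about 7 bp upstream of the start codon, deleting nothing. The cassette still blocks expression there, but its scar can be nearly harmless.
2. Keep the scar short and free of start codons, so that translation begins normally.
3. Compare PCR-confirmed excisants with wild type and the disrupted parent for colour onset and intensity before setting a threshold. Evidence is thin and labs' results are mixed, so check your own gene.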